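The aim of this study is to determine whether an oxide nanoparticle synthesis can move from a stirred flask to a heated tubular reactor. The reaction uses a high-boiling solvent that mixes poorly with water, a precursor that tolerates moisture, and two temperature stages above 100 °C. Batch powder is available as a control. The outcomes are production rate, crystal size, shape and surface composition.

The primary configuration will combine precursor and water at an unheated junction, at 2 and 1.5 mL/min respectively, and discharge into a shielded, vented receiver. Boiling is intended. An undivided organic stream clogs, whereas steam appears to keep reacting droplets moving. We will not pressurize, since that may remove the benefit.

Transit time will be measured with a tracer. The usual estimate, πr²L/Q for inner radius r, length L and total flow Q, fails once vapor forms. Heated length will be adjusted according to yield.

Oxide output will be washed powder mass per minute multiplied by the residual mass fraction from thermogravimetry. Recovery will be that output divided by the product of metal concentration, precursor flow and oxide mass per mole of metal.

Diffraction line broadening and electron microscopy will establish size and shape against the control, and thermogravimetric losses will indicate surface loading. We anticipate uniform, similarly shaped but larger crystals.

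Support for this approach is limited to ceria, and the mechanism is unconfirmed. Successive timed fractions will therefore be checked for declining output.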